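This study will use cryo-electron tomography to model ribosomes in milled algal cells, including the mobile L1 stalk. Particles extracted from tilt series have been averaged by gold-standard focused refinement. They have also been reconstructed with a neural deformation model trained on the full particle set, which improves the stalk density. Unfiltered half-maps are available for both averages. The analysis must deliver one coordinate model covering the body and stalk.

As in single-particle work, sharing a deformation model may correlate background noise between halves while leaving the tightly masked FSC clean. We will therefore inspect both averages' unmasked FSCs through Nyquist. Excess high-frequency correlation found only in the deformation average will be treated as suspected overfitting. That average will then serve only for restrained stalk fitting, after filtering to local resolution or coarser, well clear of the affected shells. Final refinement of all coordinates will use the focused average with reference restraints. How often this artifact occurs is unknown, so each state will be checked separately.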